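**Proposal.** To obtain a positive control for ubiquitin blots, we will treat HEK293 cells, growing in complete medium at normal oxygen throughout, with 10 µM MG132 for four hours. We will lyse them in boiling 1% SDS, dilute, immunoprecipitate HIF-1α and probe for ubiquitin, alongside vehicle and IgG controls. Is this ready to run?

**Review.** Chain trimming in the lysate is the usual concern, but boiling SDS inactivates deubiquitylases.

I also paused over using a clearance blocker to strengthen a smear. Given ahead of a stimulus, proteasome or p97 inhibitors can suppress the ensuing ubiquitylation, probably by stranding ubiquitin in older conjugates. After UV, for example, DDB2 can gather on chromatin yet be less modified. Reports vary, so such experiments need checking against vehicle.

That failure requires a burst of conjugation that begins after the drug, and you have none. In oxygenated cells, HIF-1α is ubiquitylated and destroyed continuously, so its conjugates are among those that MG132 traps from the outset. Go ahead as written.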